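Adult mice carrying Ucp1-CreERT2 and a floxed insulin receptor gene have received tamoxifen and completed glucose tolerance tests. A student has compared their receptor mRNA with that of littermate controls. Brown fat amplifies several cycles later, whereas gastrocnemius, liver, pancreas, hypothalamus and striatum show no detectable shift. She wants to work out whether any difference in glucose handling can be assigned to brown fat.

The brain is represented here by two pieces, neither chosen to contain choroid plexus. Ucp1-CreERT2 can recombine in a small fraction of plexus cells, and her numbers could look identical whether or not it had.

To see why, let a sample contain N target transcripts before induction. If cells supplying a fraction f lose the transcript entirely, N(1 − f) remain. Each PCR cycle doubles the product, so the delay d satisfies 2^d × (1 − f) = 1. Hence d = −log2(1 − f). A 90% loss gives about 3.3 cycles, but a 2% loss gives an unresolvable 0.03. Tissue left in the carcass contributes nothing at all. Genomic PCR helps with dilution, but neither it nor a longer list of likely organs ensures that the right structure gets collected.

The procedure follows from these limits.

1. Recombined cells must reveal their own positions, so cross the exact driver to Rosa26-tdTomato before selecting more PCR samples.
2. Recombination depends on conditions, so match age, tamoxifen schedule and housing temperature. Use Cre-negative mice to judge background and uninduced carriers to judge leakiness.
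3. Locations are unknown, so scan organs broadly under a fluorescence stereomicroscope and then section them, keeping the ventricles and plexus intact.
4. Loci differ in how readily they recombine, so dissect each positive site and assay the recombined receptor allele, or probe the deleted exon in situ.
5. Promoter activity can change, so remeasure white fat after any cold exposure. Deletion requires Cre expression to overlap with tamoxifen.
6. Deletion alone does not establish cause, so ask whether the receptor at an extra site could affect glucose handling. If so, use an independent driver or local deletion.

Until then, she should name her tested tissues and add, "This line can show reporter recombination in a small fraction of choroid plexus cells, which we did not assess." That caveat rests on little, purely qualitative evidence, and the driver is still highly selective for brown fat.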